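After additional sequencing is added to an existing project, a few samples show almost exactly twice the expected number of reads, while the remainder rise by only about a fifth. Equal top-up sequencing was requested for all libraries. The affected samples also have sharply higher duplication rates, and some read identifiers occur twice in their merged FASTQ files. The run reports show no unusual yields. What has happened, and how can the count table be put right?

Some reads were almost certainly included twice when the FASTQs were merged. Repeated identifiers are the giveaway, because PCR duplicates have different read names. Probably a wildcard picked up both the original file and an earlier merge or copy, or a cumulative delivery was appended to the originals.

The exact ratio helps. Relative to the original count, 2.2 times means the original was included twice plus the top-up, 2.4 means everything was included twice, and 2.0 suggests the original was added again in place of the top-up.

1. Set the merged files aside and return to the untouched files for each run and lane. Compare checksums to find copies, and check read counts against the demultiplexing reports.

2. Tally the flowcell and lane fields in each merged file's headers. This shows which run was repeated and whether the top-up is missing. Check every sample, testing R1 and R2 separately.

3. Rebuild from an explicit list of files, each used once and in the same order for both mates. Write to a separate directory so a rerun cannot pick up its own output.

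4. If the source files are gone, ask the facility for them. Failing that, remove repeats by read identifier with seqkit rmdup and confirm that the mates still pair. This cannot restore a missing top-up.

5. Confirm that identifiers are unique, totals equal original plus top-up, and duplication rates resemble those of the other samples. Then requantify with the same reference and settings, replace the affected columns, and redo normalisation and downstream analysis.

Don't halve the counts, since the runs may not have been duplicated equally, and don't deduplicate by sequence or mapping position, which discards real reads from abundant transcripts. Normalisation alone won't fix it either, because copied reads overstate precision. The libraries themselves should be fine, so no resequencing is needed.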